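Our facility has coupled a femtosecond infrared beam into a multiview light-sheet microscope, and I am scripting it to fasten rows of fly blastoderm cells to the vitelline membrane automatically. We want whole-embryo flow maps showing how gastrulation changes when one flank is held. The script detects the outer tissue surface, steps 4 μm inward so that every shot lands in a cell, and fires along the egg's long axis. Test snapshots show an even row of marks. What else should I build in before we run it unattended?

Remove the inward step and place every shot where the epithelium meets the vitelline membrane. Light-sheet imaging does not change how the bond forms. A focus at that interface gives attachment lasting through mesoderm invagination, whereas one 2–5 μm into the tissue gives a restraint that later peels away. Your current script would probably blend held and released phases into one flow map, making the flank's movement seem less important than it is. Even marks say nothing about durability.

Give each point its own focal coordinate so that the row follows the curved surface, and check that the infrared focus really coincides with the position selected in the image. Recalibrate power and exposure for your optics.

Next, have the script record all of invagination and export a kymograph crossing each row. Flag any renewed ventral motion of the treated cells, and label only the preceding frames as constrained. Keep this check for every embryo, because the depth guidance is based on experience without measured failure rates, and good anchors sometimes tear. If flags are frequent, inspect the focal offset first.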